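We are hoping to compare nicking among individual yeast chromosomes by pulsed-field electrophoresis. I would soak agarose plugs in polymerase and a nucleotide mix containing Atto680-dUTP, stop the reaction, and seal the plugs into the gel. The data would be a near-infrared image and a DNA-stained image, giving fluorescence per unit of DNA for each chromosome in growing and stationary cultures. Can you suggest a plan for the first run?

Use the first run to establish whether the fluorescence depends on polymerase. Some Atto680-dUTP batches contain fluorescent impurities that run close to genomic DNA, and CF680R-dUTP does so consistently. The evidence is limited and comes from ordinary 1% agarose-TBE gels, so you need to see what happens under your pulsed-field conditions. Background overlapping a chromosome would be scored as extra nicks, however distant the free nucleotide is.

Prepare a matching DNA plug with the same dye batch and amount, but withhold polymerase. Give it no cleanup, and run it beside the sample you expect to label least. Scan before staining, then inspect the control at every chromosome position. Repeat this for each new batch.

For liquid reactions, a P30 spin column is a workable cleanup, verified with a polymerase-free control passed through it. Intact plugs cannot go through such a column, so that remedy doesn't transfer to your design.

If the control is negligible beside your weakest bands, proceed as planned. If it isn't, try another batch or dye, and hold the chromosome comparison until one passes.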